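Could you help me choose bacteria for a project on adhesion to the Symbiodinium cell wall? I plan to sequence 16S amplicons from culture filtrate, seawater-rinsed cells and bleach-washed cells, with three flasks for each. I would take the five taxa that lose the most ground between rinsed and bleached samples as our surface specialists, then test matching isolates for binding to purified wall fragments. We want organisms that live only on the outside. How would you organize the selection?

Use the sequencing to nominate candidates, and choose your five by imaging. Bleach does deplete surface bacteria, but your ranking could also select an endosymbiont. In Cladocopium, a chlamydial symbiont that is abundant in rinsed-cell reads shrinks to a few percent or less after bleaching, which may reflect a population that is mostly external. Even so, it lives inside the cells as well as on them, and your rule would call it a surface specialist.

1. Set aside and fix some rinsed, unbleached cells from each flask at harvest, so that images and reads describe the same material.

2. Compare rinsed cells with filtrate. Favor taxa that are consistently well represented after rinsing, as this is evidence of association.

3. Record each candidate's rinsed and bleached read shares. Do not turn their ratio into a percentage inside or outside, because each library has its own total. At this stage, call the candidates closely associated, with location unresolved.

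4. Run fluorescence in situ hybridization (FISH) on the fixed cells with a probe specific to each candidate. Process an antisense control probe in parallel to judge nonspecific signal.

5. Acquire confocal stacks through a few dozen positive cells per candidate, and count internal and wall-bound signals in orthogonal views. Spend most of your effort here, since a flat projection can make a bacterium on top of a cell look internal.

6. Classify each taxon. Signal restricted to the wall shows surface attachment in the cells you examined. Clear signal within the cell shows that the taxon is at least partly intracellular, however steeply its reads fell. Transmission electron microscopy can confirm that if needed.

Take only the candidates with wall-restricted signal into your binding assays. If any of your first five appears inside, set it aside and image the next one on the list.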